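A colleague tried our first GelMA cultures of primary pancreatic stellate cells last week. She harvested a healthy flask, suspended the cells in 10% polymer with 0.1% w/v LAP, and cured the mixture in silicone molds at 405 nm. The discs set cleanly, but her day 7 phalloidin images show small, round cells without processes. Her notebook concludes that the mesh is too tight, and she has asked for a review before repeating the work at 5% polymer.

First find out whether the cells are alive, which phalloidin cannot establish. LAP under 405 nm light can kill stellate cells at exposures normally thought gentle, probably through the radicals that cure the gel. Diluting the polymer leaves that hazard in place. The most useful change is to load the cells with N-acetylcysteine (NAC) before embedding, keeping an untreated batch for comparison.

1. Dissolve NAC in water at 163 mg/mL, bringing it to pH 7 with sodium hydroxide, for a 1 M stock.
2. Dilute it to 5 mM in medium and treat the cells at 37 °C for the last two hours before harvest. Resist going higher, as protection can decline.
3. Rinse three times with PBS, detach and pellet. Keep NAC out of the precursor, where it could interfere with curing.
4. Suspend one million cells/mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP. Her original recipe contained ten times this much initiator.
5. Illuminate promptly. Dose is irradiance multiplied by time, so 5.5 mW/cm² for 120 seconds supplies 660 mJ/cm². Return the discs to ordinary medium, and settle on the least LAP and light that give adequate stiffness.
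6. On day 7, use live/dead staining and look for linked, star-shaped cells. Digest spare discs in 3 mg/mL collagenase for 30 minutes for annexin V/propidium iodide cytometry.
7. Check for unintended activation by comparing ACTA2, CTGF, IL6 and LIF with monolayers, using samples collected at 24 hours. Matching levels would not prove quiescence.

She should expect some death despite pretreatment. If it remains heavy, expose cells without gel to LAP, light, both or neither, which distinguishes photochemical injury from matrix effects. Support for this approach extends only to a week in 10% gels of about 10–20 kPa, so a later move to 5% needs a fresh pilot.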